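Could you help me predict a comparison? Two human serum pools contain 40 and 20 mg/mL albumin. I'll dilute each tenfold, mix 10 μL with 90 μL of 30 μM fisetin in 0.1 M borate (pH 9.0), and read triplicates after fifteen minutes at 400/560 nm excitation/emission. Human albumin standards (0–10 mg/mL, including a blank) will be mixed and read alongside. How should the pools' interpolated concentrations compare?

The albumin starts at 40 and 20 mg/mL, and tenfold dilution brings it to 4 and 2 mg/mL, both within the standards. Losses to tube walls are negligible at these concentrations, and no precipitation or separation step leaves a fraction behind. Mixing with reagent gives 0.4 and 0.2 mg/mL, or about 6 and 3 μM, against 27 μM fisetin. The standards undergo this same second dilution, so it cancels. Albumin remains soluble and able to bind ligands at pH 9, and its alkaline conformational shift is shared by the standards. Dye exceeds albumin even in the top standard, at about 15 μM, and the calibration captures any modest curvature.

The fisetin can then bind albumin, remain in solution, complex with borate or oxidise. Slow signal development or alkaline decay could make the result depend on reading time. However, small-molecule binding to albumin generally settles well within fifteen minutes, while borate complexation of the catechol group tends to slow oxidation. Any fractional loss shared by samples and standards cancels on interpolation. As a rough illustration, even a signal that halved in an hour would change by only about 2% over a two-minute timing mismatch. That is far too little to obscure a twofold difference.

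Serum also offers the dye other destinations, such as lipoproteins, and carries fatty acids and bilirubin that could occupy albumin sites or absorb excitation light. After a hundredfold overall dilution, optical interference from ordinary serum is small, and albumin remains the dominant binder. Bound ligands might shift recovery modestly, but seriously distorting the ratio would require a marked difference between the pools, such as one being strongly icteric or lipaemic. Nothing given suggests that.

The diluted pools should therefore interpolate to approximately 4 and 2 mg/mL, a ratio of about 2:1. Multiplying by ten should recover approximately 40 and 20 mg/mL.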